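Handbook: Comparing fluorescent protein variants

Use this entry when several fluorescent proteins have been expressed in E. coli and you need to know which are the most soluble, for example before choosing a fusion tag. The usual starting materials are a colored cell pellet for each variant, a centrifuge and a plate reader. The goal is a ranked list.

A fluorescent protein can shine brightly while aggregated. Sonication can disperse those aggregates into the supernatant, making poor variants look soluble, so rank by mild detergent extraction.

1. Match growth temperature, maturation time and freezing history across replicate cultures, so that comparisons are fair. Include mEGFP to test lysis and empty vector for background.
2. Gently suspend each pellet in 4 mL of B-PER per gram and rock for 15 minutes at room temperature. Do not sonicate, because aggregates must remain large enough to pellet.
3. Save some total lysate, then spin above 20,000 × g for 10 minutes. Collect the supernatant and resuspend the pellet in an equal volume of B-PER, so that readings are comparable.
4. Read background-subtracted supernatant (S) and pellet (P) fluorescence in the linear range. Rank by S/(S + P), checking that S + P approximates the total.
5. If mEGFP extracts poorly, freeze-thaw all samples, because unbroken cells also pellet.
6. Compare fractions by SDS-PAGE, which detects dark protein.

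This advice rests on experience, and other labs' results are mixed. Check it by lysing a few split cultures both ways.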